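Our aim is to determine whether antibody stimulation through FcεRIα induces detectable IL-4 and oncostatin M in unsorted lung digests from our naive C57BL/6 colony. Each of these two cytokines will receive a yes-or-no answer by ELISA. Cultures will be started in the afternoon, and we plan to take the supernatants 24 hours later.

Supernatant readings combine induced release with background that builds during culture. A 3-hour harvest matters when LIF is wanted, because its elevation is gone by 24 hours. Our only endpoints are IL-4 and oncostatin M, which both remain above control then.

We will stimulate with MAR-1 at 1 µg/mL, since equally dosed Ba13 leaves release at baseline. As outcomes differ among labs, the first digest will include both antibodies and their isotypes. We will score induction against each mouse's isotype wells and keep the 24-hour collection.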